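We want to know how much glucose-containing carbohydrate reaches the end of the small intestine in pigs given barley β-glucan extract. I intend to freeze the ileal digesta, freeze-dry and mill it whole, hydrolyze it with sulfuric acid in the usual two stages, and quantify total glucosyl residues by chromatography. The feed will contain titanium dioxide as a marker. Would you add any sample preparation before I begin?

Your preparation is sufficient. An added 10 minutes at 80°C matters for supernatant viscosity, where thawed ileal samples from extract-fed pigs differ greatly from controls only after both are heated. You are hydrolyzing the whole digesta, so polymer is counted whether or not it was dissolved.

Mill evenly, hydrolyze both diets' samples alongside sugar recovery standards, and measure the glucose. Multiply the glucosyl content by the ratio of feed marker to digesta marker, all on a dry matter basis, to get flow per unit of feed. Proceed without the extra heating.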